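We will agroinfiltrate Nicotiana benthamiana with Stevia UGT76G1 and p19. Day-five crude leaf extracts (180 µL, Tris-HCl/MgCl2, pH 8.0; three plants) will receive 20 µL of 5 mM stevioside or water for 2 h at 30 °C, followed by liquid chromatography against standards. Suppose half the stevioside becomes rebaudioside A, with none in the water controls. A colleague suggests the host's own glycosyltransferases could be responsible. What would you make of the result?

Each reaction starts with 100 nmol of stevioside in 200 µL, so half conversion means about 50 nmol of rebaudioside A formed in two hours. The water controls show that the product depends on added stevioside and is not a leaf compound with the same retention time. They do not identify the enzyme, because both sets of tubes contain host proteins as well as UGT76G1.

Could the host account for it? N. benthamiana has many glycosyltransferases, and some readily glucosylate foreign compounds, particularly small aglycones with an exposed hydroxyl group. Making rebaudioside A is a more specific task. It requires adding glucose in a β-1,3 linkage to the inner glucose of the disaccharide at C13, on a bulky molecule with many other hydroxyls. For the colleague to be right, a plant that makes no steviol glycosides would need an enzyme that selects this position and, at its native abundance, converts half of a 0.5 mM substrate pool in two hours. Incidental host activity would be expected to give traces of product, possibly as a mixture of isomers.

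By contrast, this is the characteristic reaction of UGT76G1, and expression with p19 should make the enzyme abundant by day five. A trace contribution from the host would not alter the interpretation of such a large conversion. An extract from leaves given p19 alone would measure that background directly and would be the usual control for publication, but it is very unlikely to change the conclusion.

I would read the result as good evidence that UGT76G1 is expressed in active form and converts stevioside to rebaudioside A.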